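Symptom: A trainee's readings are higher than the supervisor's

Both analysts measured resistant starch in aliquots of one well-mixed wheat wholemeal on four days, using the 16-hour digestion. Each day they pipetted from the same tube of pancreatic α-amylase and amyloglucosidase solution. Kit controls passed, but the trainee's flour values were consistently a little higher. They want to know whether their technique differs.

Treat this as an ordinary comparison of analysts. When pancreatic α-amylase lots differ, wholemeal readings can move as much as twofold, or possibly more, despite passing controls. Here both people used one enzyme solution on one flour, so a lot difference cannot explain their gap.

Subtract the supervisor's result from the trainee's for each day. Calculate the 95% interval as the mean difference ± 3.18 × SD/√4. If it excludes zero, watch both people weigh, mix, wash and decant, correct any departure from the protocol, and repeat.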